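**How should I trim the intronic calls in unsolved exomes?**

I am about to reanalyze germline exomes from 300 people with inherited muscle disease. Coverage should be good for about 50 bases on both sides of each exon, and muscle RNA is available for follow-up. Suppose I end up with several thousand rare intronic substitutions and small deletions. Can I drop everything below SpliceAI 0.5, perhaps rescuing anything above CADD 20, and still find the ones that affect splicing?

The 50 bases upstream of each exon are what catch my eye, because that stretch holds most branchpoints. Either of your thresholds loses roughly 90% of the branchpoint variants known to cause human disease, so CADD makes a poor rescue. Both tools remain useful for other classes, but pull this class out by position.

Start from the quality-checked GRCh37 or GRCh38 VCF with the low scorers still in it, and feed it to BPHunter. You want substitutions and deletions touching −2 through 0 relative to a mapped branchpoint, with that branchpoint 3–100 bases ahead of the acceptor. This retrieves over 80% of pathogenic variants attributed to branchpoints.

Next, trim to BPHunter scores of 3 or higher on its ten-point scale. Deletions of the entire motif and changes at 0 or −2 go on top. Move a hit up if its branchpoint is the only one, or the first or second of no more than three. A consensus match, support from several sources and scant population variation also count in its favor. Conservation is a bonus only.

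Then look for skipped exons and retained introns in patient versus control muscle. Going by limited RNA-seq evidence, plenty of candidates will show nothing. Nonsense-mediated decay can mask a real defect, and exon trapping gives you another assay.

The known cases that escape overlap introduce an AG between the branchpoint and the normal acceptor. Counting and then flagging such changes is the first thing to try, though it is untested as a screen.

If you would also like a looser SpliceAI threshold, count the known pathogenic branchpoint variants and your own calls passing 0.2, 0.1 and 0.05. Lower it if nearly all the known ones pass and the workload is tolerable. Expect some to remain missing, since severe variants can score zero. Run the overlap search on all 300 exomes first, and spend muscle RNA on its best hits alongside your high scorers.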